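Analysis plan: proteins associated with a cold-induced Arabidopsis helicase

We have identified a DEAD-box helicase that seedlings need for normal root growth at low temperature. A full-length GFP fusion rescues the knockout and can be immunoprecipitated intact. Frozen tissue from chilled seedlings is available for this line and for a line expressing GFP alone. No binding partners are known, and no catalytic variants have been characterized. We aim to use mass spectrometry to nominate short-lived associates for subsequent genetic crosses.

A list drawn from one routine extraction could omit the working partners, because DEAD-box enzymes release substrates as they consume ATP. A list from a motif II glutamate-to-glutamine plant could mislead as well. That substitution traps Vasa complexes, but it can loosen another helicase's protein contacts despite continued RNA binding. We will therefore keep the wild-type fusion and vary the extraction.

**Extraction.** Frozen powder from each line will be divided three ways before thawing. All portions will receive 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Arm A will contain 1 mM EDTA and no added magnesium or ATP, with the aim of stalling existing complexes by removing the metal needed for hydrolysis. Arm B will contain 5 mM magnesium acetate in place of EDTA. Arm C will match B, with AMP-PNP added.

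**Capture.** After checking that the beads withstand the reductant, we will incubate cleared extracts with them for one hour at 4°C. Each arm will receive three washes in its own buffer.

**Pilot.** Having no candidate to blot, we will compare silver-stained bands specific to the fusion at matched bait recovery. The case for chelation rests on limited insect cell work, so we will not assume that it carries over to plants.

**Discovery.** The better of A and B will proceed to replicated mass spectrometry together with C. Proteins will be scored against GFP alone in the same buffer, and comparisons between arms will be normalized to bait. Enrichment in either arm will qualify, since nucleotide is required by some partners and dislodges others.

**Interpretation.** Absence from A will not exclude ribosomes or other metal-dependent assemblies. Hit count will not be treated as evidence of specificity. Candidates will require reciprocal immunoprecipitation of native proteins and a pull-down with purified helicase. A mutant bait will be considered only if it recovers partners better than wild type side by side.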